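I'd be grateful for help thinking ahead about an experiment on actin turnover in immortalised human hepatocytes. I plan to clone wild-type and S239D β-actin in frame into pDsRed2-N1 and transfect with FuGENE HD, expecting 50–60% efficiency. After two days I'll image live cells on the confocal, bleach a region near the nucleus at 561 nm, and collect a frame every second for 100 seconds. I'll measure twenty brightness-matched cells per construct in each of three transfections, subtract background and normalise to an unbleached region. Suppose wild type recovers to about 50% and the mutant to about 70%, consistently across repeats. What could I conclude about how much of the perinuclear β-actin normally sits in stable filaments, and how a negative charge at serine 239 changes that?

You could conclude that the mutant fusion protein has a smaller slowly exchanging fraction than the wild-type fusion, about 30% against 50% over 100 seconds. You couldn't conclude that half of normal perinuclear β-actin sits in stable filaments, or that the charge lowers that share to 30%.

The main reason is the tag. DsRed2 is an obligate tetramer, so each fluorescent unit ties four actins together. In the N1 vector it is also attached to actin's C-terminus, where additions tend to interfere with filament assembly. Such a fusion is liable to incorporate poorly, cross-link the filaments it does enter, and form aggregates, which often collect near the nucleus. It can also draw in the cell's own actin. Aggregated or multiply tethered protein fails to recover just as stable filaments do, so the artefact could account for much of your 50%.

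Having the same tag on both constructs doesn't rescue the comparison. With four actins per complex, a modest change in binding can produce a large change in retention. S239D might recover further because it destabilises filaments, but also because it folds differently, aggregates less or never incorporates. Brightness matching and repeats would make the difference reproducible without separating these explanations.

I'd change the constructs before starting. Put a monomeric tag, such as mEGFP or mCherry, on the N-terminus with a flexible linker, and image cells with low expression. Check that the wild-type fusion follows phalloidin staining and that its recovery responds to latrunculin and jasplakinolide. Record until the curve plateaus, since filaments that turn over in minutes look immobile at 100 seconds. Finally, compare tagged and endogenous actin by F-actin/G-actin fractionation and blotting. If the difference survives those changes, you would have good evidence that a negative charge at 239 reduces actin's residence in stable filaments.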